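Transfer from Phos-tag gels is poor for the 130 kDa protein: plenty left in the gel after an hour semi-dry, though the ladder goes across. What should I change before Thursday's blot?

Strip the metal out of the gel with EDTA and switch to wet transfer. Phos-tag holds on to phosphoproteins, and an hour semi-dry is marginal for 130 kDa anyway. The ladder isn't phosphorylated, so it is a poor guide.

1. Soak the gel in transfer buffer with 10 mM EDTA for three 10 minute washes, then for 10 minutes without EDTA. Extend the washes for a 1.5 mm gel.
2. Transfer to PVDF in a tank at 30 V overnight at 4 °C, starting Wednesday if you need the membrane on Thursday. Use Tris-glycine with 0.05% SDS and 10% methanol to help the protein leave the gel.
3. Pour a 6% gel, 1 mm thick, with 20 to 25 µM Phos-tag if your shift still resolves. If you need to go lower in acrylamide, 0.5% agarose makes the gel easier to handle.

If you only have semi-dry, keep the EDTA washes, SDS and lower methanol, and run for about 90 minutes without letting the stack dry or overheat.

Try a spare sample beforehand if you can, staining the gel with Coomassie afterwards and the membrane with Ponceau. Check the shifted bands in particular, because they are the last to leave and poor transfer will make you underestimate phosphorylation. If they still stick, raise the SDS to 0.1%.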